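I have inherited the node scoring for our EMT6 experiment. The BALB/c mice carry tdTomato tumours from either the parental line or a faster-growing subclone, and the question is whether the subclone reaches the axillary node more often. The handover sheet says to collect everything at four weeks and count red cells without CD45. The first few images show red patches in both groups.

Before trusting those patches, I need to rule out follicular dendritic cells. These mice make antibodies, so tdTomato can build up on follicular networks without any metastasis, and those cells lack CD45 too. I will stain with IgD to find follicles and CD21/35 to find the networks, then exclude red signal tracing them. Only whole, nucleated, red-filled cells lacking both markers will count. I also need to replace the four-week harvest with collection at matched tumour size, or the subclone gets an advantage just by growing faster.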